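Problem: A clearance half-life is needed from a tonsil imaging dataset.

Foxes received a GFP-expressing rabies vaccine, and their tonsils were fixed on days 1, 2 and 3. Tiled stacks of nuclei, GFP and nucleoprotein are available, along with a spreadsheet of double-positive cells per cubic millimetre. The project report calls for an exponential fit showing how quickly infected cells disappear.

Rebuild the counts before fitting anything. GFP and nucleoprotein (N) overlap on the first day, but afterward some cells rich in N lack detectable GFP. A fit to double positives treats these cells as cleared while they are still in the tissue.

Return to the overviews and select foci by N. Count nucleated cells whose cytoplasmic N exceeds the level set by unvaccinated and secondary-only controls, noting GFP only as an extra column. Divide by the total surveyed volume to obtain density D for each animal.

If f is the fraction of those cells lacking GFP, the double-positive density is D × (1 − f). A rising f can therefore produce an apparent half-life even when D is constant. Its size is not established, so plot f and both densities by day.

Only if D declines roughly exponentially should you fit ln D = a − kt and report the half-life as ln 2 / k. If D holds steady, report no detectable clearance. Any estimate describes net loss of antigen-positive cells, since N can persist after productive infection ends.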